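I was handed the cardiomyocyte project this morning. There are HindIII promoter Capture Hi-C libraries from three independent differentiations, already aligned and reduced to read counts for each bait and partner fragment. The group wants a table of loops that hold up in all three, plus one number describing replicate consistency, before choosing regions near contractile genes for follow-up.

I must settle what counts as the same loop before intersecting anything. Sparse libraries move peaks between fragments, so an exact join would discard real recurrences. I'll measure each call's distance to the nearest same-bait call in each other replicate and set a tolerance from that distribution, probably 20 kb.

To get those calls, I'll drop trans and bait-to-bait contacts, then use ChiCMaxima with loess span 0.05 within 1.5 Mb. Window size is its most influential setting, so I'll try 20 and 50 covered fragments. Smoothed maxima must exceed the bait's geometric mean count in their 30 kb distance bin.

I'll retain loops supported within tolerance in all three differentiations. The group needs two numbers, exact and tolerant agreement, each with its denominator. I expect exact agreement below a tenth. GOTHiC might reach half without giving better loops.

Since other labs' results are mixed, I'll overlay quantile-normalized, smoothed profiles and run CHiCAGO under identical matching rules. I should also warn everyone that 20 kb won't single out an enhancer.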